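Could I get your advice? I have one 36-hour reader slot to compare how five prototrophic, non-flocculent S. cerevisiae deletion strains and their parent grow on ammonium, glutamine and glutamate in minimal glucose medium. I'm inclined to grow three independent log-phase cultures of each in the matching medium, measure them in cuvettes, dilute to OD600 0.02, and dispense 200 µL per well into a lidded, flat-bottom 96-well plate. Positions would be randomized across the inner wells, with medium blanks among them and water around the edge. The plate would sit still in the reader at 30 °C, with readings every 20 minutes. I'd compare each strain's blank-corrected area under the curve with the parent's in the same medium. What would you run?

The feature most likely to raise doubts is the still plate, because yeast will settle. Non-flocculent cells dispensed as a mixed suspension generally form a fairly even layer on a flat bottom, however, so the signal should still follow growth. Gentle shaking can gather cells into patches and make readings worse. Oxygen will be more limited than in a flask, but growth on glucose is largely fermentative, and the parent shares those conditions.

A real difference also needs time to appear. A cuvette OD600 of 0.02 will read lower in the plate, so the first few points may sit near the blank. Even at three hours per doubling, though, you would get six doublings in 18 hours, leaving ample room for slower strains. Log-phase precultures in the matching medium limit adaptation lag and carryover of another nitrogen source, and prototrophy means there are no amino acid supplements to blur the comparison.

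Evaporation and temperature gradients are reasonably handled by the lid, water border and randomization, while the scattered blanks should reveal drift or fogging. Glutamine breaks down slowly at 30 °C, probably too little over this run to matter. Area under the curve blends lag, rate and yield, and the reader compresses high densities, so a 20% smaller area will not mean a 20% slower growth rate. It is still a fair measure of overall growth against the parent in the same medium, although three cultures may miss subtle defects.

I would run exactly what you propose. Six strains in three media with three cultures each take 54 of the 60 inner wells, leaving two blanks for each medium.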